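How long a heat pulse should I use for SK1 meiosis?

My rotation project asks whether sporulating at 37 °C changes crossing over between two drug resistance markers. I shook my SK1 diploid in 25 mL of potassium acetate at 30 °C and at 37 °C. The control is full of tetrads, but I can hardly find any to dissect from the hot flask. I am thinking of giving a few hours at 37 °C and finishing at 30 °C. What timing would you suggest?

Sporulation counts near the hot limit reflect the culture method as well as the temperature. SK1 nearly fails in liquid at 37 °C, yet most cells form asci on acetate agar. Try plates first, because a pulse exposes only part of meiosis to heat and answers a different question.

Start overnights from three colonies in 5 mL YPD at 30 °C, skipping acetate pregrowth. Give each a gentle two-minute spin and resuspend the pellet in 450 µL sterile water. Spread 150 µL onto each sporulation plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Leave one at 37 °C and one at 30 °C for ten days. Your old flask cannot be the control, since both method and temperature would differ.

Then scrape a quarter of the lawn into 1 mL water and score within three days. Count four-spored asci separately, and dissect about 24 per condition to check viability before scaling up. I can't vouch for an earlier harvest, so do a time course if your rotation is short.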